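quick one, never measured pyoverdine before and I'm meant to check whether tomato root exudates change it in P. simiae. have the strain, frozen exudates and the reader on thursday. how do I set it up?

Grow the strain with and without exudates in a 96-well plate, and follow pyoverdine fluorescence (about 400 nm excitation, 460 nm emission) alongside OD600. You need both, because exudates can raise the signal simply by feeding the cells. Before Thursday, check that the reader has those wavelengths and find a black, clear-bottom plate.

Streak the strain by Monday and start three overnight cultures from separate colonies on Wednesday, in a low-iron medium such as succinate medium without added iron. Use plastic, since glass carries iron. On Thursday, wash the cells twice and inoculate at OD600 0.02 in 200 µL per well. Thaw and filter-sterilize the exudates, then try 5, 10 and 25% by volume, keeping the medium strength constant. Run three wells per culture per condition.

Your main control is the same volume of whatever solution the exudates were collected in. Include cell-free blanks at every dose, because exudates can fluoresce, and cultures with 50 µM ferric chloride, which should nearly abolish the signal. Fill the outer wells with water to limit evaporation.

Run at 28 °C with shaking, reading every 15 to 30 minutes for 24 to 48 hours. Fix the gain so that a fluorescent overnight culture reads well below saturation. If you only have a short slot on Thursday, start everything a day earlier, grow the plate in a shaker and take an endpoint. If the reader lacks fluorescence, use supernatant absorbance at 405 nm.

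Subtract the matching blanks and plot fluorescence against OD, treating the three cultures as your replicates. A difference at the same OD suggests altered production. Before trusting it, add exudate to some cell-free control supernatant and compare it with an equally diluted sample. A rapid shift there means the exudate affects the fluorescence itself, usually through iron or pH.

If nothing changes, retest the control and the highest dose that doesn't impair growth in flasks (5 mL in a 50 mL flask, 180 rpm), with a plate alongside, before concluding there's no effect. Wells can hide a drop in pyoverdine, possibly because limited oxygen already holds production down, though this may not apply to P. simiae.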